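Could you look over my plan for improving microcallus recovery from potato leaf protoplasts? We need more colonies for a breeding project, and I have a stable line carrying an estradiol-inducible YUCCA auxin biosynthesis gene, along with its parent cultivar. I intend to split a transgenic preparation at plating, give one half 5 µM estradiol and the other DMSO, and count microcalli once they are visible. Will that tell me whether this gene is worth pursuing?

Plate the parent cultivar alongside your line, and compare the two under every treatment, including no estradiol. Inducible constructs can leak, and a little auxin enzyme may be all the cells need. Your DMSO wells could already have the full benefit while 5 µM overshoots, so your current plan could lead you to discard a useful gene.

1. Watch a pilot culture to learn when divisions begin. Induce either at plating or just before that day, since the later treatment can work better.
2. Isolate both genotypes together and plate them at equal density with your normal hormones.
3. Leave one well per genotype untreated. At each induction time, give separate wells vehicle or 0.1, 1 or 5 µM estradiol, all in 0.1% DMSO. That makes 18 wells. If cells are scarce, omit 5 µM.
4. On one fixed day, divide the microcalli in each well by the protoplasts plated.
5. Run three independent isolations. Average any subsamples within wells, and use isolation as a block.
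6. Test line against parent within each treatment, correcting for multiple tests. Then use comparisons within the line to choose a dose and day.
7. Measure the transcript by RT-qPCR in parent, uninduced and induced cultures, and plot efficiency against expression. If the uninduced line beats the parent and every dose lowers its yield, background expression may already be optimal.

An advantage without estradiol could also come from the insertion site or healthier protoplasts. Check an independent line, and ask whether a little IAA reproduces the gain in the parent and whether the YUC inhibitor yucasin reduces callus formation.

The evidence behind these doses and timings is narrow and comes from Arabidopsis, so let your own series decide for potato. If the uninduced line matches the parent in both expression and yield, your estradiol versus DMSO test is valid.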